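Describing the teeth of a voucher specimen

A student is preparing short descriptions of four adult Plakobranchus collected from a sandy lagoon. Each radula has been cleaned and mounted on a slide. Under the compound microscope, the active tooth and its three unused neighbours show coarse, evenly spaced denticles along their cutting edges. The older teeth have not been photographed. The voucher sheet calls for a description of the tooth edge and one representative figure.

The amount of examination an edge needs depends on how easily its state can be missed. In Elysia with finely denticulate blades, light microscopy may fail to resolve the denticles, and smooth and denticulate teeth may share one radula in no order of age. A few apparently smooth teeth then say little about the rest, and both limbs must be surveyed tooth by tooth with a scanning electron microscope.

These specimens are Plakobranchus, and their denticles are coarse, regular and already visible. The description does not rest on a failure to see something near the limit of resolution. The customary examination of a few well-presented teeth is therefore adequate, and it proceeds as follows.

1. Photograph the radula at low magnification and identify the active tooth, so that the figured tooth can be located again.
2. Choose a fully formed, unused tooth near it that lies flat and has a clean, unbroken edge. Pass over teeth that overlap or point steeply out of the focal plane.
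3. Focus through the blade from base to tip, noting the shape and spacing of the denticles and how far the row extends.
4. Compare it with the active tooth and the other neighbours to confirm that it is a fair representative.
5. Photograph it with a calibrated scale bar, and record its position and the objective used.
6. Repeat for the other three animals, keeping a separate record for each.

The voucher entry can read "Cutting edges with coarse, regular denticles; active tooth and three adjacent ascending teeth examined by light microscopy." This gives the character and its basis without making claims about individual teeth that were not inspected. Electron microscopy of the older teeth is unnecessary for this purpose, and the slides can be labelled and stored with the vouchers.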